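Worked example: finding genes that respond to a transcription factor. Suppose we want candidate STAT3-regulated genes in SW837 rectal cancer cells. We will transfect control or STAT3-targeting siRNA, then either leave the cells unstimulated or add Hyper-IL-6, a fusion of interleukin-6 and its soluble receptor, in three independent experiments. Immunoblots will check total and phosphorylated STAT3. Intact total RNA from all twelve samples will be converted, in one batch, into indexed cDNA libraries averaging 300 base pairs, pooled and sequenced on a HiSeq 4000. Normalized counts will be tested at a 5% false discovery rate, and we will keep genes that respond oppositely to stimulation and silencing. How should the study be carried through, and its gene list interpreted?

The HiSeq 4000 uses patterned flow cells, on which leftover indexing primers or adapters can cause some reads to acquire another pooled library's index. This index hopping typically affects roughly 0.1 to 2% of reads. Could it distort our list?

Suppose a gene has 1,000 counts in one condition and 100 in another. Even if 1% of the difference leaked across, these would become about 991 and 109, turning a tenfold change into roughly a ninefold one. Hopping blurs samples slightly towards each other. It matters when a few reads are taken as proof that a transcript is present, but we are comparing abundances within one cell line, and it will not plausibly create opposite responses repeated across three experiments. Ordinary library cleanup is sufficient, and the study can proceed as designed.

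First, confirm on the immunoblots that Hyper-IL-6 raises phosphorylated STAT3 and that the targeting siRNA lowers total and phosphorylated protein. After sequencing, check read quality, align the reads, count them by gene and remove genes with very low counts. Inspect sample clustering, then fit a count model with library-size normalization, the four conditions and experiment as a blocking factor.

Two comparisons define the list: stimulated versus unstimulated cells given control siRNA, and STAT3 versus control siRNA in stimulated cells. Keep genes that pass the 5% false discovery threshold in both, with opposite signs. The unstimulated knockdown samples show which also depend on STAT3 at baseline. A familiar target such as SOCS3 should rise with stimulation and fall with silencing.

Genes following that pattern are candidates for activation by STAT3, and those showing the reverse are candidates for repression. The result is a sound list of candidate STAT3-regulated genes in SW837 cells, including both direct targets and downstream responses, ready to be ranked by effect size for follow-up.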